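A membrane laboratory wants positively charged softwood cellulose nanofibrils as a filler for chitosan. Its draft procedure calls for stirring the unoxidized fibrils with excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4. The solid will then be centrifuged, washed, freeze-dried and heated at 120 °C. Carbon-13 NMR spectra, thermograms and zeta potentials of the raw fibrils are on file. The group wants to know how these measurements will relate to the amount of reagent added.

A hasty prediction would equate silane added with silane retained, when this procedure may return almost bare cellulose. The instruments see only what remains:

Retained silane = added silane − silane discarded in the supernatant and washes.

Water first hydrolyzes the reagent to silanols, which become fixed by condensing with cellulose or each other. At pH 4 condensation is slow, and conventional procedures leave it to the oven. Here the wash comes first, probably while the silane is still soluble. The subtracted term then nearly equals the amount added, however large that is, and curing has nothing to fix.

It follows that condensation should happen in the flask. Raising the pH speeds it up, and pH 8 is known to give an ethanol-resistant product.

For one gram of cellulose, mix 33 g of 3 wt% suspension with 133 mL methanol for half an hour. Separately, stir 83 mL of 42 wt% methanolic silane in 333 mL water for two hours, adjusted to pH 8 with dilute sodium hydroxide. Combine, readjust the pH, and stir for 24 hours, all at room temperature. Centrifuge, wash thoroughly with water, freeze-dry, and cure at 110–150 °C for one to three hours, starting low.

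The amount offered, in mmol/g, is 1000 × solution mass × silane mass fraction / (496 × dry cellulose mass), or about 60 here.

To see what stayed, wash with ethanol and compare with the raw fibrils. Retained alkyl chains produce NMR signals at 12–33 ppm, and ammonium groups make the zeta potential positive. Thermograms gain losses near 230 and 470 °C, whereas a lone step near 350 °C means failure.

Because silanols also join each other, these signals cannot prove grafting, and electron microscopy is needed to check for aggregates. The mechanism remains an inference, so repeat the retention checks for any other silane or fibril.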